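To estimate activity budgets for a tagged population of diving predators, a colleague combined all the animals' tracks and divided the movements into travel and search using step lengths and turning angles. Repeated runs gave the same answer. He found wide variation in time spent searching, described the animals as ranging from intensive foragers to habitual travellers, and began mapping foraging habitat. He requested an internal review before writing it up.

The analysis cannot yet distinguish animals that search less from animals that search at a larger scale. Predators may work tightly inside patches and roam loosely around them. Two states force that roaming to be divided, and some ends up as travel, however stable the fit. Because the shortfall ranges from trivial to substantial among individuals, it could create his habitual travellers. Neither a blanket adjustment nor separate two-state fits would resolve this.

The essential revision is to compare pooled hidden Markov models with two and three movement states. He should first fix non-diving and unreliable intervals as separate known states. For seals, suitable rules are diving for under half the maximum possible time (about 44% of an interval) and location gaps longer than six hours. Both models should use gamma steps and zero-mean wrapped Cauchy angles, with around 25 plausible random starts. Ranked by rising step length and persistence, the three states are focused search, broad search and transit.

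He should choose mainly from the fitted distributions and decoded maps, because BIC readily rewards additional states. Strong overlap in step lengths and winding stretches marked as transit count against the simpler model. The third state earns its place if transit becomes exclusively fast and directed. If it is scattered without pattern, two states should stand. The transition matrix will show whether animals pass through broad search on their way into and out of focused search.

He should then report every animal's focused, broad and total search, stating which contrasts survive. With three states, the habitat maps need two logistic mixed models with individual random intercepts, one for search against transit and one for focused against broad search. Their predictions combine as P(focused) = P(search) × P(focused | search).

None of this demonstrates feeding. Broad search may include slow travel or lie on a continuum, and resting near haulouts can imitate search. Both search states remain putative foraging until checked against accelerometers or video.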